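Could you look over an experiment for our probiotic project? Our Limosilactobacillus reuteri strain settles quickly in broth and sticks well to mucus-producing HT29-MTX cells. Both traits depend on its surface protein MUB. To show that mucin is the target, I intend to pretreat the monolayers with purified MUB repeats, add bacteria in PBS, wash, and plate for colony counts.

Use an unrelated adhesin as your main blocker, after confirming that it competes for the same mucin sites. The settling suggests that MUB may bind itself, so bound repeats could tether bacteria while covering mucin. Counts might then stay flat, even in PBS without added zinc.

Compare both proteins and a nonbinding domain at equal molarity against buffer. Plating cannot reveal clumps, so image parallel wells and score total bacteria and the clumped fraction. Tethering is only a possibility here, but you can test whether immobilised repeats capture MUB-positive and not MUB-negative cells.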